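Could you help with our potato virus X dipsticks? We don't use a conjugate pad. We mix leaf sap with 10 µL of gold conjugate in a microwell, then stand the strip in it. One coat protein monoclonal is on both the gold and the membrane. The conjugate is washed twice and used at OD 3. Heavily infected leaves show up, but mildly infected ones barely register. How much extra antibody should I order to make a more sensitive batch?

Hold the order, because you may need less. In your well, the conjugate has time to cover the very sites the membrane antibody needs. More antibody per particle or more gold can then weaken the line, despite your washes and the virus's repeated coat protein.

Vary both amounts together:

1. Titrate antibody onto OD 1 gold and add salt. The lowest dose keeping A540/A620 near 3 is your minimum stabilizing loading.
2. Make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that dose, checking spectra for aggregation.
3. Test each at OD 0.5, 1, 2, 4, 6 and 8, always adding 10 µL. Run duplicates of weakly infected and healthy sap.
4. Keep the strongest stable combination that leaves healthy sap blank, extending the range if it falls at an edge.

Evidence for this masking is thin and labs disagree, so let your strips settle the direction. Some assays peak near OD 0.5, while others improve until background intervenes at OD 4–6. Confirm any gain against your present recipe with replicated sap dilutions.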